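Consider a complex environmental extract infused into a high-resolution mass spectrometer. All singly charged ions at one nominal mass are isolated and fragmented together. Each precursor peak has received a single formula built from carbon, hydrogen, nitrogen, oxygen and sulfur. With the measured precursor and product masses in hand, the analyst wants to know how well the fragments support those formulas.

Ions closer than m/R merge, so one symmetrical peak can contain several compositions. Each ion loses only atoms it possesses. A hidden ion containing P, Cl or F can therefore produce losses impossible for the assigned formula, which are exactly what subformula filtering deletes.

It follows that you should first calculate Δm = measured precursor m/z − measured product m/z and match against losses including those elements, starting at ±0.2 mDa. Contradictions recurring above decoy levels call for broader reassignment, especially of CHOS peaks. Since pairings can be accidental, seek confirmation at higher resolution.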